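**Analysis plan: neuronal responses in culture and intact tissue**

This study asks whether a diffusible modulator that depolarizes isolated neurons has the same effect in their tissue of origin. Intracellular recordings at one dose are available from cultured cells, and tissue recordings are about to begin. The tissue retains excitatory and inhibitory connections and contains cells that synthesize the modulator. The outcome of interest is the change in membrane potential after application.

**Rationale.** A comparison of culture with untreated tissue cannot explain a weak tissue response. Isolation removes both synapses and ambient modulator, and continuous local release may leave little room for an added dose to act. We will test for this occlusion before attributing any difference to the circuit.

**Groups.** We will compare cultured cells, tissue with production suppressed, and tissue incubated in vehicle for the same time. Suppression must leave downstream targets functional. For nitric oxide in snail ganglia, a starting treatment is 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. In other preparations, pilot incubations will be lengthened until any recovered response levels off.

**Measurement.** All groups will receive the same dose in a form that bypasses synthesis, such as a donor. The response will be the potential between spikes after application minus that before, evaluated at 30 seconds and 3 minutes. Synaptic events will be reported separately, since their frequency does not by itself predict a baseline shift.

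**Primary comparison.** We will estimate the mean response in suppressed tissue minus the mean in vehicle tissue, with a confidence interval accounting for cells from the same animal. Recovery toward the culture value will support occlusion.

**Supporting checks.** Suppression should make the baseline more negative, as should a scavenger applied to otherwise untreated tissue. If the response does not recover, we will investigate incomplete inhibition, drug access, opposing synaptic input, and changes caused by culturing.

**Excluded tests.** We will not use cadmium or low-calcium saline to identify direct effects. Both can reduce calcium-dependent synthesis and silence calcium-activated channels that may carry the response.

**Limits.** Prior support is narrow, and saturation will be inferred without measuring the modulator. It is less likely where release is weak, intermittent, or washed away, so we will report perfusion conditions and test each type of preparation separately.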